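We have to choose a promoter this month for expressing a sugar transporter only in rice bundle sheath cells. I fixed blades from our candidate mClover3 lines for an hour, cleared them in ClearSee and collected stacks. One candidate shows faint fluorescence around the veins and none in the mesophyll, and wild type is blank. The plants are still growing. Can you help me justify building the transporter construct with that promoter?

Calling this promoter specific now could overlook mesophyll expression, because underfixed mClover3 can fade in ClearSee. Blank wild type cannot exclude that. Take new blades, lightly razor-scrape the wet adaxial face two or three times, and fix for three hours in fresh 4% formaldehyde with 0.1% Silwet L-77. Both changes are needed. Maintain vacuum at room temperature, venting and restoring it five times initially and every 15 minutes afterwards. Wash, clear and compare undamaged shallow cells with live scraped tissue at matching settings. Choose the promoter only if signal survives and the mesophyll remains negative.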